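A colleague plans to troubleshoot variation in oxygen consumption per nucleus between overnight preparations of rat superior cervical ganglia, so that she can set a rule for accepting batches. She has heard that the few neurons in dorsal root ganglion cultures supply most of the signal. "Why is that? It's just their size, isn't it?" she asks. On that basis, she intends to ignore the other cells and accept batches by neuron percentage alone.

These are sympathetic ganglia, and her expectation comes from sensory ones. Adult rat dorsal root ganglion cultures, kept overnight with cytosine arabinoside, do respire little once depleted of neurons. Size is the best guess at why, though the remaining cells might also work harder with neurons around.

She should wash neurons from sister wells of each batch just after plating, assay both kinds together, and count with NeuN and DAPI. If washed rates, scaled to the mixed wells' non-neuronal counts, are too small to explain the variation, she should go ahead and match batches by neuron percentage.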